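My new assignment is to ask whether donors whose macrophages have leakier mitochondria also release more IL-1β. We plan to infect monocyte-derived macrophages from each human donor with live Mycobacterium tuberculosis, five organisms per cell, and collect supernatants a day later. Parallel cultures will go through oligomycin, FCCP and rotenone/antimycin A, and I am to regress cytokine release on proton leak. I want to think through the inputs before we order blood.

After FCCP, macrophages infected this way use more oxygen under rotenone/antimycin A than they did at rest. If I call that background, my leak values will be negative, and I'll be regressing IL-1β on a mixture of leak and an FCCP artefact.

Each donor and condition therefore needs companion wells that get oligomycin and then rotenone/antimycin A, with no FCCP at any point. Leak is their rate after oligomycin minus their last rate. I'll request enough cells for those wells and put only those leak values into the regression.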